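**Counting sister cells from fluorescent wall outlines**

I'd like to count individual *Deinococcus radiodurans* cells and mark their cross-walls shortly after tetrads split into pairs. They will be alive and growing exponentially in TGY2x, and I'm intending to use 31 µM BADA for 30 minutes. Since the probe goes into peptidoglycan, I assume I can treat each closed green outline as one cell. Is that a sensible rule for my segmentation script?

A newly separated pair labeled this way can have a continuous green perimeter and a dark septum. Your script would call that one cell. Nor is the dark wall inert, as it expands over the following cycle.

Put in 15 µM Nile Red once the first 15 minutes of BADA labeling are up, and keep shaking at 30 °C for the remaining 15. Rinse with medium and image at once. Take cell boundaries from the membrane stain, checking that channel on its own because its signal-to-noise is lower.

Why the septum stays dark is unsettled. BADA is bulky and may have trouble getting there. Alternatively, it may arrive and then be poorly incorporated, or poorly retained. The smaller probe HADA probably does show septa, but that wouldn't decide between these explanations. Nile Red can't decide either, since it reports membrane position rather than wall synthesis.

None of this alters your protocol, because the counterstain reveals the partition whichever explanation holds. Use both dyes and split the outlines at the red septa.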